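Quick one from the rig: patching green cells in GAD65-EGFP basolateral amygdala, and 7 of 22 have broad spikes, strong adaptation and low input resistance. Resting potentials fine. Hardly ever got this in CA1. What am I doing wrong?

Probably nothing. Those sound like principal neurons. GAD65-EGFP is selective for interneurons in CA1, but in the BLA roughly a third of green cells appear to be principal neurons, so 7 of 22 is unsurprising. With normal resting potentials, poor health is unlikely.

The next possibility is that you're patching an unlabelled cell lying over a green one. Check that the fluorescent and DIC outlines match in the same focal plane, and watch for EGFP entering the pipette after break-in. Some could also be real interneurons, since large CCK basket cells adapt and have fairly broad spikes, so size and firing can't settle identity.

For today, photograph each cell at fixed exposure before patching. If the odd ones are consistently large, target smaller somata, accepting that you'll miss CCK basket cells. Fill every cell: add 0.2 to 0.3% biocytin to your internal, record for 15 minutes, withdraw slowly and fix overnight in 4% PFA for streptavidin staining. Densely spiny dendrites indicate a principal cell, while smooth or sparsely spiny ones and VGAT-positive boutons indicate an interneuron.

The exact fraction is uncertain, so measure yours in unpatched sections from several mice, combining anti-GFP with CaMKII staining or in situ hybridisation for Slc17a7 and Gad1. Until then, patch about 1.5 times as many cells as you need. If that's too costly, switch to GAD67-GFP knock-in mice or an mDlx reporter virus, validated the same way. Keep those seven as a separate, unresolved group, and check whether including them changes your conclusions.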